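Can a tag do harm before it is put to use? In the parasite Toxoplasma, a kinase fused to a fluorescent protein and an inducible destruction signal can already support gliding poorly, probably because of the added bulk. Destroying it then lowers gliding no further, so it looks unnecessary.

Much smaller additions matter too. One dye on the protein-binding end of a Cas13 guide RNA can prevent RNA imaging in zebrafish embryos, probably by interfering with folding or recognition. In each case the molecule is present, but modification has changed its behaviour.

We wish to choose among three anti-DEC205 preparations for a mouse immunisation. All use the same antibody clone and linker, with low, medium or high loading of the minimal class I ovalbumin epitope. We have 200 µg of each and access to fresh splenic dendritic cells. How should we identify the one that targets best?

These antibodies are modified molecules as well, and modification can alter their choice of partners. The peptide occupies the position of the kinase's tag or the guide's dye. Those cause losses, whereas this cargo adds binding, so choosing the brightest preparation could mean choosing the least selective. Nor does the kinase's remedy, a smaller attachment, carry over.

The minimal epitope has its own affinity for dendritic cells, through an unidentified partner. Even on ice, it stains cells without DEC205 and leaves signal after receptor blockade. Titrate each preparation over roughly 0.3–120 nM on CD8α+ and CD8α− cells, beside cargo-free antibody and a loading-matched isotype. Below saturation, compete with 100 µg/ml unlabelled antibody, 15 µM free peptide, and both. Favour staining that antibody removes and the isotype lacks. If no preparation qualifies, use a longer peptide or preferably fused full-length ovalbumin, and test again if an oligonucleotide is attached, since it supplies another way to bind.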